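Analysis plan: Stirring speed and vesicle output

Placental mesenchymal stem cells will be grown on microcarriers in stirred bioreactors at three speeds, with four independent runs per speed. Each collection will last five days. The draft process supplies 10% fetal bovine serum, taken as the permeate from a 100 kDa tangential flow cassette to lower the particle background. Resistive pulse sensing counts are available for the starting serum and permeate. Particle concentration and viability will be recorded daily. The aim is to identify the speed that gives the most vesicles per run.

Prepare the serum by precipitation with 10% polyethylene glycol (PEG) 6000, and drop the cassette step. Like a spin filter with the same cutoff, the cassette retains most serum protein, growth factors included. Its permeate can restrict proliferation even at 10% without any fall in viability. Every reactor could then be limited by its medium, obscuring the effect of stirring. Precipitation should achieve a similar background while preserving several times more protein.

**Preparation.** One serum lot will supply all runs. The required volume of sterile 50% w/v stock is V × c/(50 − c), where V is serum volume and c is the target percentage. Thus 800 mL of serum receives 200 mL. The mixture will stand overnight at 4°C before centrifugation at 1,500 × g for 30 minutes. Its supernatant will be sterile-filtered and added at 5%, corresponding to 4% original serum and at most 0.5% PEG.

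**Lot acceptance.** After dilution correction, percentage particle removal will be divided by percentage protein loss, with a value near two expected. Inadequate removal will trigger a titration across 10–16% PEG. The lowest adequate level will be adopted, because higher levels sacrifice protein.

**Growth qualification.** Support for the recipe is confined to a single laboratory and cell type, at 5% supplementation. Five-day growth curves on microcarriers must therefore be comparable to those in 4% untreated serum before the main runs begin. Viability will not substitute for cell counts.

**Endpoints.** Each speed will have an identically processed cell-free run. Yield will be conditioned minus cell-free particles, and purity will be their ratio. Speeds will be compared with the run as the replicate, noting that counts include lipoproteins and aggregates.

**Contingency.** PEG's influence on vesicle release, contents and uptake is unestablished, so activity assays will include cell-free and PEG-only controls. If carryover is unacceptable, serum diluted to 25% will be ultracentrifuged at 120,000 × g for 18 hours, with a higher background anticipated.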